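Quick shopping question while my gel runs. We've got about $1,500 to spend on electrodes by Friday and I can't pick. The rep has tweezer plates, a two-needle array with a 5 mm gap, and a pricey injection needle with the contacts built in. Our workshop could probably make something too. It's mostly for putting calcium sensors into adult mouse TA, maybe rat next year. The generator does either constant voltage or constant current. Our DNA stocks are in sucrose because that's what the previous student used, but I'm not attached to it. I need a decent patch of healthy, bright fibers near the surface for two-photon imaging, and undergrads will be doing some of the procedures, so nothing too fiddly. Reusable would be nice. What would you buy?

Buy the tweezer plates, about 5 to 7 mm across. They're reusable, forgiving for undergrads and leave no electrode tracks in the superficial fibers you want to image. Check that the cable fits your generator, and put the change toward a spare pair and a Hamilton syringe.

I'd move to saline at the next prep to match most plate protocols, though your sucrose stocks are fine to try. Inject 20 to 30 µg in 25 to 30 µL along the TA, then apply the plates to shaved skin with conductive gel. In constant-voltage mode, start with eight 20 ms pulses at 1 Hz and 120 to 150 V/cm, or 60 to 75 V across 5 mm. Image after 10 to 14 days. If the patch is sparse, inject 10 to 15 units of hyaluronidase two hours before the DNA.

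The others suit different needs:

- The two-needle array is better for deeper rat muscle, so it can wait until next year.
- Workshop plates on a lockable caliper are worthwhile if students squeeze inconsistently.
- The combined injection needle suits small, deep targets and adds little here.

Have students measure the gap on each mouse and read the voltage off a chart. Keep the gel from bridging the plates, or much of the current will bypass the leg.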